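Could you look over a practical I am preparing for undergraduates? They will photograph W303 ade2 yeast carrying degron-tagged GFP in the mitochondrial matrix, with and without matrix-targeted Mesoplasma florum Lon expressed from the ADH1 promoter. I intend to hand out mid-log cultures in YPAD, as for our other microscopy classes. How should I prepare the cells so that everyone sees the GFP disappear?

Change the cultures, or both strains will probably glow. In ade2 yeast, this protease removes tagged proteins detectably only once adenine runs low and growth slows, even with the ADH1 promoter.

The day before class, inoculate fresh colonies into 5 mL of synthetic complete medium with 2% glucose and just 19 mg/L adenine, in 50 mL tubes. Shake at 30°C and 180 rpm for 16–18 hours. Do not dilute back or add adenine. Look for reddening, which signals depletion, and check GFP loss against the protease-free strain before handing the cultures out.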